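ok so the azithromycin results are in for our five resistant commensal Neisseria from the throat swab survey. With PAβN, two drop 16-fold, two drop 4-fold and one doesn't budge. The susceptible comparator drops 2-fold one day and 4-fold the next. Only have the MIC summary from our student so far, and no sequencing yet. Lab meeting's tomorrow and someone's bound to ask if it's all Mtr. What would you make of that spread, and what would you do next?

I'd say efflux probably contributes in some isolates, but you can't yet say it's Mtr, or that it explains all the resistance. The comparator shifts two- to fourfold, so that's your background from basal efflux and assay variation. The 16-fold drops stand out, while the fourfold drops are indistinguishable from it. PAβN also permeabilises the outer membrane and isn't specific to Mtr.

The unmoved isolate is the best candidate for a target-based mechanism, such as a 23S rRNA mutation or an erm methylase. First check that its MIC wasn't above the top concentration in both arms, which could hide a large shift.

Before tomorrow, ask the student for the raw MICs, replicate numbers, QC results and PAβN-only growth controls. If PAβN alone weakens growth, the big drops could partly be toxicity. Look at where each MIC ends up, too, because an isolate that remains well above the PAβN-treated comparator probably has something else going on.

Next, I'd repeat all six on three separate days, with paired arms from the same inoculum, a range wide enough to catch every endpoint and a PAβN concentration that leaves each isolate's growth intact. I'd also send all six for short-read genome sequencing. That gives you reliable species identification, which matters because baseline susceptibility varies among commensals and your comparator may be a poor match. Examine mtrR, its promoter region and mtrCDE, along with 23S, rplD, rplV and acquired macrolide genes such as erm, mef and msr. Map reads back to 23S, since assembly can collapse its copies and hide a mixed result. If sequencing must wait, start with PCR for the acquired genes and Sanger sequencing of 23S.

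For the meeting, try: "Two of five show a PAβN effect above background, consistent with efflux, two are inconclusive, and one may have another mechanism. Repeats and sequencing are next."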